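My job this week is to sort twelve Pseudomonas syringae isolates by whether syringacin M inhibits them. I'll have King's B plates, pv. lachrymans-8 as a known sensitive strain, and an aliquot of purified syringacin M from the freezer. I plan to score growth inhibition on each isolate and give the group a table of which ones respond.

Does this need a drying step? That matters when live DC3000 has to suppress lachrymans-8 in co-culture, where undried discs miss the competition. Here I am supplying purified protein, which inhibits sensitive strains without any drying. An ordinary overlay answers the question. I'll seed each isolate into soft agar, including calcium because it enhances the protein's activity, and spot on a dilution series beside a buffer control. With lachrymans-8 as the positive control, I'll incubate as usual and score the zones of inhibition.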